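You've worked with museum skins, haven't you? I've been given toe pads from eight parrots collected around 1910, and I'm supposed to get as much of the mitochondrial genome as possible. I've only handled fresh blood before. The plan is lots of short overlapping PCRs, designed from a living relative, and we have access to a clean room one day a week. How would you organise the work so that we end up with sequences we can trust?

I haven't handled skins myself, but I'd first price shotgun sequencing. Toe pad DNA of that age is often mostly under 100 bp, so tiling could take 200 or more PCRs per bird. Single-stranded libraries at 10 to 20 million reads each often recover the mitogenome, with bait capture as a fallback.

Either way, enter the clean room before any other lab that day, and keep PCR products and modern parrot DNA out. Use half of each pad, rinse in ethanol and water, digest overnight with proteinase K and DTT, and purify with a silica method for short fragments. Include a blank per four samples, and arrange next-day access or freeze the digests.

If you stay with PCR, test 80, 120 and 180 bp targets before ordering the full set. Put primers in sites conserved across several relatives, with overlaps of 20 bases excluding primers. Two multiplex pools of alternating fragments, followed by individual reamplifications, conserve extract and clean room time. Add BSA and use a polymerase that tolerates uracil.

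Call each base from two independent first-round PCRs, with a third to settle conflicts, because damage causes false C to T and G to A changes. Translate the genes and check overlaps to catch nuclear copies, and leave gaps as Ns. Watch the control region, which is duplicated in many parrots.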